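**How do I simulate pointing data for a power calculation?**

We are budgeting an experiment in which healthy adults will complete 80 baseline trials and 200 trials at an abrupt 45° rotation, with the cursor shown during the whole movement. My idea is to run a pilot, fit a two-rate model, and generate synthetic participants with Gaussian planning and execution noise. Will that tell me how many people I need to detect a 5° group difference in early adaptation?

**Best answer**

It can, provided the simulator gets the early scatter right. Fixed noise variances miss the quick rise in residual variance after an abrupt rotation, along with the rise in group-mean lag-one autocovariance. Both make an average over early trials noisier, so you could overstate your power.

1. Make fast planning variance depend on the trial: q = s² + κ²(m² + P). Leave slow planning variance at s². This is the change that matters most, and κ is its only extra parameter.

2. Get m and P, the fast state's mean and variance, by running the model's mean and covariance forward through your rotation schedule. Don't substitute filtered states that have seen the pilot's hand angles.

3. Fit the pilot using a generalized Kalman filter, with execution noise in the state update as well as the output. Whether that beats a standard Kalman fit is still an open question, but it is serviceable. Test your code by calculating the same likelihood from the full output covariance matrix. Should you estimate how much execution noise people discount, use only the group value, as individual values are undependable.

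4. Slide a 21-trial window over the residuals, calculate variance and lag-one autocovariance, and average across people. Draw each candidate's predictions on top. Look at AIC too, but it won't cleanly tell scaled planning noise from error-dependent execution noise. Their onset autocovariances go up and down respectively.

Even correct scaling tends to recover too little planning variance, so include some simulations with larger values.

Then choose from the plots. A constant model that tracks both curves can stay. Higher variance with lower autocovariance calls for varying execution noise. If both go up, as you should expect, simulate planning noise scaled by the fast state and again by recent error, since nobody yet knows which is right, and budget for the larger sample.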